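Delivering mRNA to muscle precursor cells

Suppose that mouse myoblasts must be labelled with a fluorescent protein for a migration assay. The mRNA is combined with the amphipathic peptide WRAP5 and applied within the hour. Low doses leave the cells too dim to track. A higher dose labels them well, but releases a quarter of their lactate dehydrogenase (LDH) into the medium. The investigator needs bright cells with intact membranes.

When the dose cannot fall, treat storage time as part of the formulation. It is tempting to assume that total peptide fixes toxicity, but particles of identical composition can become much gentler after one to three months in the cold while still expressing well. Free peptide may gradually join the particles or stick to the tube, although neither explanation has been tested.

Use 3 nmol of WRAP5 per microgram of mRNA, which gives charge ratio 5. Bring each component to the same volume in 5% glucose, add the mRNA to the peptide, wait 30 minutes and sonicate for five. Keep the assembled particles at 4 °C for about a month.

Then apply aged and newly mixed particles to the same plate for four hours without serum, add serum to 10%, and read fluorescence and LDH at 24 hours. Percent toxicity equals 100 × (treated − untreated) ÷ (fully lysed − untreated). Choose the aged preparation if it causes less leakage and labels adequately. This check is essential in myoblasts, because the limited evidence comes from HeLa cells.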